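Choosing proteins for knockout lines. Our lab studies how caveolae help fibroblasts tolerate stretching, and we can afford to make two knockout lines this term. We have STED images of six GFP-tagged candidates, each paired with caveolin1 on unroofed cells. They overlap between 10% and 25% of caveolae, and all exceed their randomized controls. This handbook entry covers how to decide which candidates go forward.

Ranking by overlap is customary, but it can waste a knockout on a protein belonging to neighboring clathrin coats, which also beats randomization.

1. Reimage each candidate with caveolin1 and clathrin together, to reveal those neighbors.
2. Score caveolae individually, separating those beyond roughly 100–150 nm from clathrin edges, where spillover fades. Vary this unvalidated cutoff.
3. Prioritize candidates whose signal there exceeds chance and a parallel dynamin2 sample, which shows how a clathrin-associated protein scores.
4. Defer candidates found only beside clathrin, because their caveolar localization is unproven.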